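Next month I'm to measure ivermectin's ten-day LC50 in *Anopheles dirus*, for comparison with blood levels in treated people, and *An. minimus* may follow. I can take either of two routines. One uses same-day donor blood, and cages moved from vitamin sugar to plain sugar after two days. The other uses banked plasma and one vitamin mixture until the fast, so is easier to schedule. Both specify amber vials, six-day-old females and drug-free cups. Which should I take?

I'm tempted to try both and let the drug-free cups decide. But then I'd be judging a method under the one condition in which a change in drug sensitivity is invisible. Two routines can keep controls equally well and still yield different potencies.

In *An. dirus*, both shortcuts happen to err the same way. Plasma kills fewer than whole blood at equal ivermectin concentrations, and vitamins kept up until the fast add around 70% to the LC50. I could end up calling a useful blood level inadequate. Nor could I label the easier routine conservative and carry on with *An. minimus*, because plasma kills more of that species. Why it reverses is unknown.

I'll take the first routine, with fresh whole blood for both species. Newly emerged adults will have 5% multivitamin syrup with 5% sucrose for 48 hours, and then 10% sucrose, on fresh cotton daily, until a 16–20 hour fast on water. That should avoid most of the inflation. The survival benefit is less certain, so my first cohort will include a sucrose-only group for comparing baseline mortality and LC50.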